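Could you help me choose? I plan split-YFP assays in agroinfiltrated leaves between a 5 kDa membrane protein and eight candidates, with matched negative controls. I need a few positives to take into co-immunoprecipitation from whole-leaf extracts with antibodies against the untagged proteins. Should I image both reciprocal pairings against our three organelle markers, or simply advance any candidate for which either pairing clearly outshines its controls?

Your protein is outweighed by either fragment, and so much added bulk can interfere with the contacts that deliver a molecule to its destination. With tiny membrane proteins, two reciprocal pairings can both fluoresce while lighting different organelles, probably because a fragment hides a targeting signal. Anyone mapping the interaction therefore needs both pairings against every marker, and must vary the tagged end and expression level too.

For that to mislead you, however, your conclusion would have to depend on location. You are collecting positives for a test on whole-leaf extracts. A pair that glows at plastids alone earns the same place on your list as one that glows at plastids and mitochondria.

Take the second route. Leave out the markers, compare each pairing with its controls at identical microscope settings, and advance the clear positives.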